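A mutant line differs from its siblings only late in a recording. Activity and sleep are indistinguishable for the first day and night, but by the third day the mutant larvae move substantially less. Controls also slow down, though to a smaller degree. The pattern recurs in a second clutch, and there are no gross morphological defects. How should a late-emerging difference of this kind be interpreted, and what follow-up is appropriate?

The difference is probably real, but because controls also decline, my first suspicion is that mutants cope less well with dwindling yolk or deteriorating well conditions. An age-dependent neural or muscular defect is the main alternative.

To separate these, record siblings continuously from 5 to 7 dpf, then compare them with freshly plated 7 dpf clutchmates, both fed and unfed. A deficit only after prolonged recording implicates the wells. Open wells swing in salinity even with daily top-ups, which may slow larvae, so repeat in full 650 µl wells sealed with optical qPCR film, excluding any with bubbles. If already sealed, check for leaks and try refreshed medium. Rescue by feeding suggests an energy problem, while a deficit in every condition supports a progressive phenotype.

Randomise positions, test the genotype by time interaction allowing for repeated measures and clutch, and check swim bladders, waking activity and startle responses to distinguish weakness from increased sleep. Confirm with a second allele or a rescue experiment.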